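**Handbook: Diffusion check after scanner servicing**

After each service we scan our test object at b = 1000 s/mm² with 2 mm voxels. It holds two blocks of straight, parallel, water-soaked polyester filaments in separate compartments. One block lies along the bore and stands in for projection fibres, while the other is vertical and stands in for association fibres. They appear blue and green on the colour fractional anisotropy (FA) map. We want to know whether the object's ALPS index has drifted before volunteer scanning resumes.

In a brain, an ALPS index taken hastily from the bluest and greenest voxels can come out too high. A minority of left–right fibres raises Dxx while leaving the dominant colour unchanged and FA looking normal. For volunteers, we therefore place regions of interest (ROIs) on a colour map blacked out where λ2/λ3, the middle eigenvalue over the smallest, exceeds about 1.8.

That error needs a second fibre population within the voxel. Each compartment of this object contains only parallel filaments, and none runs left to right, so ordinary placement by colour is correct.

1. **Check alignment and record the temperature.** The index uses diffusivities along fixed axes, and water diffuses faster when warm.
2. **Fit the tensor with the usual settings.** A processing change could otherwise be mistaken for scanner drift.
3. **Open the ordinary colour FA map at the middle of the blocks.** Colour is a sufficient guide when each block has one fibre direction.
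4. **Place a 2 × 2 voxel ROI centrally in each block.** Staying clear of the edges keeps walls and surrounding fluid out of the average. Match the previous positions so that sessions are comparable.
5. **Read Dxx and Dyy from the blue block, and Dxx and Dzz from the green block.** With x left–right, y vertical and z along the bore, these are the diffusivities perpendicular to the filaments.
6. **Calculate ALPS = (Dxx,blue + Dxx,green) / (Dyy,blue + Dzz,green).** Expect a value near 1, because evenly packed filaments hinder water about equally in every perpendicular direction.
7. **Compare the value with the range in the log.** If it falls outside, reposition and rescan before calling the engineer, since setup can also shift the reading. If it falls inside, record the check as passed.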